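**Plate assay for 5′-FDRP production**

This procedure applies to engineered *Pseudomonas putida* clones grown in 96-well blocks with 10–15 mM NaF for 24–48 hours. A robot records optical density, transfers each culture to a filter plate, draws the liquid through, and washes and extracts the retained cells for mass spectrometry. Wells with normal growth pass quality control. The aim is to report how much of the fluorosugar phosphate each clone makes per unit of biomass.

1. **Put a collection plate under the filter and analyze the filtrate.** Most 5′-FDRP is likely to be in the medium, so sending it to waste can make good clones look inactive.
2. **Do this even for wells that pass the growth check.** Fluoride can damage membranes without lowering optical density, and charge cannot hold a molecule behind a leaky barrier. Export may contribute as well.
3. **Catch the wash in a second plate.** Rinsing can remove more product.
4. **Prepare submicromolar standards in nonproducer filtrate, and spike spare wells of each fraction before processing.** The product is dilute, salts affect its signal, and extraction can lose some.
5. **Calculate each amount as concentration times volume divided by recovery.** Add filtrate, wash, and extract, then divide by dry biomass, because production includes all three.
6. **Report the filtrate amount over the total as the extracellular share.** If the extract is below the quantification limit, substitute that limit and call the share a lower bound. No precise ratio is established, so measure it in each run.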